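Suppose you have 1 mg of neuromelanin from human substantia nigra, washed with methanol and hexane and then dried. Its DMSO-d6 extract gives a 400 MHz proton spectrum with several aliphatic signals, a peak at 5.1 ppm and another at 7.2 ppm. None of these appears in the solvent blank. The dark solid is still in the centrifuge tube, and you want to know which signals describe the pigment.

Start from the fact that peak area counts dissolved protons. A milligram of pigment supplies only about 50 µg of solute. A freely soluble impurity making up a small fraction f of the solid therefore makes up roughly f/(f + 0.05) of the extract. A hypothetical 1% impurity becomes about a sixth. It is also absent from the blank, so that comparison cannot distinguish it from pigment.

Low concentration dictates the measurement. Stir very slowly in 0.7 mL of DMSO-d6 for 48 hours, which makes sonication unnecessary. Centrifuge, keep the pellet, and measure the clear liquid with WATERGATE and 1.5 Hz line broadening. Collect about 8,000 scans, adjusted to the signal-to-noise ratio at 5.1 ppm.

The decisive test follows from supply. A loose impurity runs out, whereas the pellet continues releasing pigment. Therefore, extract the same pellet another two or three times and acquire identically. Expect to lose 7.2 ppm, which rules out assigning it to melanin, and the probable protein peaks at 3.7, 4.6 and 5.5 ppm. Dolichol remains at 1.6, 2.0 and 5.1 ppm.

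A second test follows from size, since small free molecules move quickly. Begin water-suppressed DOSY with a 200 ms diffusion time and 2 ms gradients at 32 strengths. Distrust signals faster than the one at 5.1 ppm; traces can occur at 6.5, 8.2 and 8.5 ppm.

For a sphere, the diffusion coefficient is D = kT/(6πηr), so r = kT/(6πηD), with Boltzmann's constant k, absolute temperature T and viscosity η, which is 2.2 mPa·s at 25 °C. Multiplying volume by density ρ, taken as 1 g/cm³, and Avogadro's number N gives M = (4/3)πr³ρN. Expect roughly 1.4–52 kDa. Free dolichol, at 1.3 kDa, is indistinguishable from the low end, so covalent attachment remains unproven.

Finally, verify by COSY and HSQC that 5.1 ppm correlates with 2.0 ppm and carbon near 125 ppm. Peaks at 0.85 and 1.2 ppm represent other, saturated chains. High-resolution magic-angle spinning can probe the residue if enough remains. These spectra cannot quantify the melanic part, which has too few protons.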